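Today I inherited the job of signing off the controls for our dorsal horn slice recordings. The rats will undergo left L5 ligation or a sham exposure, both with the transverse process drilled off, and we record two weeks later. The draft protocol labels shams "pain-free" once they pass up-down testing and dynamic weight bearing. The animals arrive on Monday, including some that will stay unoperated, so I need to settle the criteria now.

A quick pass could label hyperalgesic rats pain-free, since neither test grades reactions to painful forces. Not every lab finds this, so I will look for it here. Before surgery and at two weeks, I will rate responses up to 100 g, with 0 for none, 2 for withdrawal and a maximum of 4 for licking or biting. I will integrate max(mean rating − 1.2, 0) upward from the force that rated 1.2 preoperatively. Signing off requires a confidence interval excluding meaningfully greater left-paw area growth in shams than in unoperated rats.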